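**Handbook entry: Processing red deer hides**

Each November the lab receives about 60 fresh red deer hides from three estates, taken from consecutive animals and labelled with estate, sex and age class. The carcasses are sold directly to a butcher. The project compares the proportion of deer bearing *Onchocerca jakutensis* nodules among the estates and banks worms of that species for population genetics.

Hides are insufficient when a project concerns *O. flexuosa* or overall species composition, because that species' nodules tend to stay in the carcass's back fascia. This project concerns only *O. jakutensis* nodules, which adhere to the hide, so the ordinary hide examination is suitable.

1. Register every hide, including those without obvious lumps, because selecting visibly affected ones would inflate prevalence.
2. Search the whole inner surface, taking most care over the lower back and thighs, where nodules are most expected.
3. Record the position of each nodule. Mark missing sections as unexamined so that they are not mistaken for negatives.
4. Confirm the worms by morphology and nd5 or cox1 sequencing before banking them, since attachment to a hide does not prove identity.
5. For each estate, divide the number of deer with confirmed nodules by the number examined, and add a binomial confidence interval to show sampling uncertainty.
6. Report the figure as the prevalence of *O. jakutensis* nodules, which is the quantity the project set out to compare.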